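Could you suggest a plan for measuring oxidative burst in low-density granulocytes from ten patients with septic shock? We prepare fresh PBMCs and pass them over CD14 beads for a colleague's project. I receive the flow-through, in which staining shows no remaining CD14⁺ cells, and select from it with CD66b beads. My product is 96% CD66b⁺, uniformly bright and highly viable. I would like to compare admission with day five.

Go ahead and treat these as low-density granulocytes. That label becomes unsafe when CD66b beads are applied to whole septic PBMCs, because CD66b-low CD14⁺ monocytic cells can be captured and counted toward purity. Your input has already lost its CD14⁺ cells, as the staining confirms, so you need no further separation.

Load equal numbers of live cells with dihydrorhodamine 123, and run unstimulated and PMA-stimulated tubes. Keep processing time and cytometer settings constant. Subtract the unstimulated median fluorescence from the stimulated value, then compare the two days within patients.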